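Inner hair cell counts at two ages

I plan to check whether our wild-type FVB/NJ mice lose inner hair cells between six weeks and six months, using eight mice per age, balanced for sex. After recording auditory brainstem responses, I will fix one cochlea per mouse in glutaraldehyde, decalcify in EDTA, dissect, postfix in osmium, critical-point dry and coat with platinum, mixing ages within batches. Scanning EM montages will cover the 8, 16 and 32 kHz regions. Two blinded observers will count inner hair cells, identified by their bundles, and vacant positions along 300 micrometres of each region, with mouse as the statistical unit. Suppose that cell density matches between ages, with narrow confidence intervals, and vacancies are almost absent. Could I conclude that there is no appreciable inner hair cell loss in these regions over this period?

What could make a cochlea that has lost inner hair cells look intact? I would start with shrinkage, since dehydration and critical-point drying pull cells closer together and inflate density. To conceal loss, though, older tissue would need to shrink more by just the compensating amount. Ages are mixed within batches, and shrinkage would not erase the scars that supporting cells leave in a single row of hair cells. The vacancy count therefore provides a check that does not depend on length.

EDTA removes calcium from more than bone, and it can break tip links in living bundles. Here it follows glutaraldehyde fixation, and tip links are unnecessary for recognizing a bundle. Osmium makes tissue brittle, dissection can tear away stereocilia, and leftover tectorial membrane can cover them. These faults would produce apparent losses or unreadable stretches, so they cannot readily explain nearly complete rows. A platinum coat, roughly several nanometres thick, is far too thin to disguise an empty position.

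Next I wonder whether a bundle reliably stands for a cell. Hair cells can survive without bundles, but that would exaggerate loss. A bundle might briefly outlast a dying cell body, but loss accumulated over months should leave scars or wider spacing. Even if neighbors closed the gaps neatly, density should fall, and the narrow intervals argue against that.

The strain's inherited retinal degeneration affects photoreceptors and gives me no reason to distrust cochlear counts. Ordinary brainstem response testing is also unlikely to destroy inner hair cells, and it could not restore missing ones. Synapses might deteriorate while cells survive, and the extreme base might behave differently, but the proposed claim concerns only cell numbers in the sampled regions.

I would go ahead as planned and, given those results, conclude that there is no appreciable inner hair cell loss at the 8, 16 and 32 kHz regions between six weeks and six months. I am quite confident that the risk of concealed loss is small.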